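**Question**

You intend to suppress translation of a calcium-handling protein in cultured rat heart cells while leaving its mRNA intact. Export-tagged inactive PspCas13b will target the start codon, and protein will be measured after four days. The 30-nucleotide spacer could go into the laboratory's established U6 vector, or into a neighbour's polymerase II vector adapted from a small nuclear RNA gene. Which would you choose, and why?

**Model answer**

The guide is made in one compartment but must function in another, so output alone is a poor basis for choosing. Transport machinery treats cargoes differently, and a product that it leaves behind appears inactive. Similarly, a chloroplast protein can be made and imported in darkened leaf cells but fail to reach the internal membranes, probably because a light-dependent proton gradient is missing.

Here the boundary is the nuclear envelope. In human cells, U6 guides are mostly retained within it despite an export tag on Cas13, giving partial or absent repression. The same is likely, though unconfirmed, in rat cells, and would falsely suggest that this mRNA resists blocking.

I would choose the second vector, provided that it is a modified U1 cassette, which produces capped, exported guides. It should have the U1 promoter, adenosine at +1, the native downstream region and the 3′ box. It must lack stem-loop 4 and the Sm site, the latter causing nuclear re-import. I would confirm the choice against U6 with the same spacer and separate non-targeting controls, and check localisation by RNA FISH with Cas13 co-expressed.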